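Miniature potentials are meant to tell us how much response one synaptic vesicle produces. At hyperexcitable fly synapses they overstate it, probably because vesicles release together. Divide a stimulated response by that inflated unit, and you count too few vesicles.

Light scattering is meant to size individual gene delivery viruses. After purification they can clump, probably through surface sugars, and each clump reads as one large particle. Both methods can mistake several things for one.

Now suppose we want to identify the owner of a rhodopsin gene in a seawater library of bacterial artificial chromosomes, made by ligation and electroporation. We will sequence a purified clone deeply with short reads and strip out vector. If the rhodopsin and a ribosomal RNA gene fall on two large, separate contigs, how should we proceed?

We are again trusting an object to be one unit, when an unseen join would inflate its contents. Our clone is the clump, its inserts are the viruses, and the rhodopsin might inherit a stranger's identity.

In fosmids, two contigs can be two inserts between two complete backbones, concealed by assembly and vector removal despite a normal total length. Here that is a suspicion, but we lack even a phage packaging limit to constrain it. Nor can we disperse a covalent circle. So obtain long reads, keep the vector, and require reads spanning every backbone into unique sequence on both sides. If vector separates the genes' contigs, leave the rhodopsin's owner unassigned by that marker.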